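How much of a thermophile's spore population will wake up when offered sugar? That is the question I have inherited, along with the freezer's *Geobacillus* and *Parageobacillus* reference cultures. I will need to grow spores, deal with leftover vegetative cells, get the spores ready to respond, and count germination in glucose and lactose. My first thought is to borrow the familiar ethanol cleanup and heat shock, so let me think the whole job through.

Those two borrowed steps cannot simply be stacked. In these organisms ethanol already activates the spores, and heat activation afterwards essentially abolishes germination in either sugar. Each works alone. If I used both, I would be looking at bright spores and blaming the strains for my own handling. Choosing one is the main decision here.

First I need good crops, three per strain. I will use liquid TYE, 55 °C, 250 rpm and four days. I cannot rush this, because ethanol-purified *Geobacillus* responds less well to sugars when harvested on day one or two, or when sporulated at 50 or 60 °C. Waiting until day seven harms its lactose response. The harvest spin is 3345 × g for 20 min at 4 °C.

Next comes the choice. I could wash four times in water, heat for 30 min at 100 °C and cool on ice for 15 min. Or I could wash once in water, hold in 50% ethanol for 1 h at 25 °C and wash four times in water. Germination is comparable, though not always complete, by either route. Ethanol suits my bench, as long as I keep Tween out of the washes, since it makes that activation unreliable.

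For the assay I will set the spores to OD600 0.4–0.6 in 25 mM HEPES at pH 7.4, with 100 mM glucose or lactose, and leave them for 4 h at 55 °C. Then I will score 100–150 per preparation under phase contrast, taking dark and grey as germinated.

Why does the combination fail? Possibly ethanol changes the inner membrane or germination proteins and leaves them vulnerable to heat. I do not need to settle that for a single activation to work. I will start the cultures on Monday, purify with ethanol on Friday, and take the washed spores into the assay with no heat shock.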